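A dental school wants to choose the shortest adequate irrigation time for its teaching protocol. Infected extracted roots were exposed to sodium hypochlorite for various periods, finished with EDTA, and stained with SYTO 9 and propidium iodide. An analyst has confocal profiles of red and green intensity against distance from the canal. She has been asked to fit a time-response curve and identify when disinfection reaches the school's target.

The usual approach fits red/total against time, wrongly assuming that all red is bacterial. Hypochlorite, especially with EDTA, erodes dentin so that it can stain red even when sterile.

Let D be dead-cell signal, G live-cell signal and B red matrix signal. The desired fraction is f = D/(D + G), whereas the measured fraction is m = (D + B)/(D + G + B). Subtraction gives:

m − f = (1 − f) × B/(D + G + B).

Thus, wherever survivors and background coexist, killing is overstated. B declines with depth, imitating a killing gradient, and the fitted curve may reach the target too early.

It follows that preparation should contain no hypochlorite, and that B must be examined in uninfected roots given each complete timed treatment, at identical settings, depths and root levels. Saline roots lack this term. No established correction exists, and the evidence is limited and mainly qualitative.

Refit using only bacterial signal inside tubules, after verifying that this rule detects almost nothing in the uninfected roots. Failing that, declare the profiles confounded and choose the time from culture counts.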